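A transporter biochemist would naturally assume that an excess of "permeant" reagent reaches a cysteine on the membrane's inner face. Yet too little may cross, so a modification that abolishes binding seems only to weaken it, until enough detergent is added.

Similarly, an active antibiotic can look useless against biofilm inside tubing implanted under rodent skin. Host tissue plugs the tube, probably sheltering the bacteria, and splitting it lengthwise can reveal the activity. In the first case, and probably the second, poor delivery passes for a property of the target.

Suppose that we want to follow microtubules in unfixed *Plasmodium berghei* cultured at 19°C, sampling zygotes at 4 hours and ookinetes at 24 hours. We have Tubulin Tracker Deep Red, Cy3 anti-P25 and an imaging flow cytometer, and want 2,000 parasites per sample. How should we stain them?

One probe must enter two differently built cells, and whichever admits less will seem to contain less. The dye corresponds to the reagent or drug, and the parasite's exterior to the membrane or plug. Zygotes stain directly, but intact ookinetes can stay dark despite having about 60 microtubules, falsely suggesting disassembly. Laboratories differ on this, so check your own cultures. Unlike tubing, these cells must keep their shape when opened.

1. Stain 4-hour samples directly, along with an untreated 24-hour aliquot.
2. Give the remaining ookinetes 250 µg/mL lysophosphatidylcholine for 2 minutes, and wash before staining.
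3. For all samples, use dye at 1:2000 with anti-P25 for 45 minutes at room temperature.
4. Gate on P25 and shape, and look for peripheral signal gained through treatment.
5. Expect only some ookinetes to label. Report that fraction, and compare stages by pattern instead of brightness.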